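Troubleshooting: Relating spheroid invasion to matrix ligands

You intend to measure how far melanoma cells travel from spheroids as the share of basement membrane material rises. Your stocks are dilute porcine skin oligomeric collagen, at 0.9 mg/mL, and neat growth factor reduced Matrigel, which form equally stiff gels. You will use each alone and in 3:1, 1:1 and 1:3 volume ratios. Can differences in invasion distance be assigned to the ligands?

**Problem:** Stiffness changes along this series too. With half or three quarters Matrigel, the gel is softer than collagen alone, despite the matched stocks. The cause is unresolved.

**Check:** Fix your tolerance first, then measure the storage modulus, G′, of both pure gels and every ratio. Include one quarter Matrigel, where no softening is evident but the evidence is thin.

**Action:** Call the gels matched only if their readings agree within that tolerance. If they do not, change the formulation and measure again, or state that stiffness confounds the invasion comparison.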